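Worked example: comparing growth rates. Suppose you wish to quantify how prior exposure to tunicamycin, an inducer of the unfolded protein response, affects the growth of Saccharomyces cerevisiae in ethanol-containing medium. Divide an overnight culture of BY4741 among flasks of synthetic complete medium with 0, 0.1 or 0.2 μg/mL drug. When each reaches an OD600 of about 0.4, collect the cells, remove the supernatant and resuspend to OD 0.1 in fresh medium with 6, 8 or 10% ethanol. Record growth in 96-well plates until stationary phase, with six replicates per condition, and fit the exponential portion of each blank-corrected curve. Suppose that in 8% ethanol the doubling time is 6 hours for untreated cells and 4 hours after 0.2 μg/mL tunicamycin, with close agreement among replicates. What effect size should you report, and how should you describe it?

First convert the doubling times to specific growth rates using μ = ln 2 / doubling time. This gives 0.116 per hour for untreated cells and 0.173 per hour for pretreated cells, a ratio of 1.5.

Every culture was transferred into ethanol, so you might ask whether pretreated cells would simply do better in any fresh medium. For that to explain the result, tunicamycin would have to speed up ordinary growth by about half. However, untreated cells at OD 0.4 are already growing exponentially, doubling roughly every 1.5 to 2 hours in this medium, with little room to go faster. Tunicamycin blocks N-linked glycosylation and, if anything, slows unstressed growth. A head start in the sense of a shorter lag or a slightly larger inoculum would shift the curve earlier without changing its exponential slope, which is what you fitted. Both groups were also harvested at the same density and handled identically. A general growth advantage is therefore not a credible explanation, and the difference can be read as better tolerance of ethanol.

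Report that pretreatment with 0.2 μg/mL tunicamycin increased the exponential growth rate in 8% ethanol 1.5-fold, from 0.116 to 0.173 per hour, with a confidence interval from the replicate fits. This is a 50% increase in growth rate, or equivalently a 33% reduction in doubling time, and it shows that prior exposure partially protects the cells against growth inhibition by ethanol.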